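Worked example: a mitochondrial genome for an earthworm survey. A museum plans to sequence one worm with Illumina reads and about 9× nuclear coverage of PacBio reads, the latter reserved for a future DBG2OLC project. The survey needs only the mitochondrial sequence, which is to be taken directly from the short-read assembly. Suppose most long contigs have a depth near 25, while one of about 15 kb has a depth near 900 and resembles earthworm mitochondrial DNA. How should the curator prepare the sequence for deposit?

The curator should keep the deep contig and finish it in the ordinary way. Cells carry many copies of their mitochondrial genome, so a depth far above the nuclear level is expected, and 15 kb is a typical size for an earthworm.

There is a setting in which such contigs are set aside. DBG2OLC uses short-read contigs as anchors for overlapping long reads, and in the spider Stegodyphus dumicola, with shallow PacBio data, restricting those anchors by depth and length gives a longer and more continuous nuclear assembly. Here no long reads are being overlapped and nothing acts as an anchor. The contig is itself the product, and a depth ceiling based on nuclear sequence would delete it.

The standard procedure applies.

1. Extract the contig from the complete short-read assembly, and record its best matches among annelid mitochondrial genomes.

2. Look at its two ends. An assembler often writes a circular molecule as a line with the same sequence at both ends. If so, remove one copy of the overlap to close the circle. If the ends do not meet, describe the sequence as partial.

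3. For a closed circle, move the starting point to a conventional position, such as the beginning of the cox1 gene, so that it aligns easily with related genomes.

4. Map all quality-passed short reads to the assembly, with the finished contig in place of the original, and correct any mitochondrial bases that the reads clearly contradict.

5. Annotate the sequence with a tool such as MITOS, selecting the invertebrate mitochondrial genetic code. The usual complement is 13 protein-coding genes, 22 transfer RNAs and two ribosomal RNAs.

6. Tidy the gene boundaries against those of related worms, and record the specimen number, mean depth and assembly method.

The curator then deposits the annotated sequence and uses it in the survey.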